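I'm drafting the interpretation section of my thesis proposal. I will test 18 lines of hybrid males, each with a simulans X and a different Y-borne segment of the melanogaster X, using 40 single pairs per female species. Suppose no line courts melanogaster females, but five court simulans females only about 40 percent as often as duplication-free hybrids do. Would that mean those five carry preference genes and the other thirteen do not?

Neither conclusion would follow. Carriers average less than half the control's courtship frequency toward simulans females, so your five could be quite ordinary. That reduction belongs to the whole carrier genotype, which also differs in eye marker, Y chromosome and stock background. Nor would the thirteen be cleared, because shifted males can still reject melanogaster females.

Propose a same-day pilot of control males and a few carrier lines with three targets: LHM melanogaster, simulans, and F1 daughters of LHM × simulans Lhr. Retain melanogaster females if they attract appreciable courtship, and treat rejection of both melanogaster and F1 females as inconclusive.

If only the melanogaster females are consistently refused, use F1 and simulans females for all 18 lines. First confirm that hybrids with the complete melanogaster X prefer F1 females while your controls prefer simulans.

Define a hit as a line that courts F1 females more often than it courts simulans females, after correction for 18 tests. Assign the effect to a segment only when independent, overlapping segments reproduce it.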